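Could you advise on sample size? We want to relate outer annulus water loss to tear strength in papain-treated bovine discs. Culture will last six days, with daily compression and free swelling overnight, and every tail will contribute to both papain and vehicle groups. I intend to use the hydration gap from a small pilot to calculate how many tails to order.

Variation between animals is the usual concern, but having both groups within each tail lets you account for it. What catches my eye is that your effect size is measured from a reference that may itself travel, and a gap can't reveal that. Topoisomerase researchers face something similar: a drug's half-maximal dose is defined by each enzyme's own maximum, so it can look normal when that maximum has collapsed.

If your vehicle discs gain water, the gap will overstate the loss. You would order too few tails to detect true dehydration, if there is any.

Control outer annulus can swell above fresh values while papain-treated annulus hardly departs from them. Experience varies among labs, so let your pilot check. Randomize each tail's discs to day 0, vehicle and papain, wash them alike, and sample day 0 at dissection. Estimate swelling as vehicle minus day 0. Then size the study for the smallest worthwhile fall below day 0, using the pilot's within-tail variation, and keep all three groups.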